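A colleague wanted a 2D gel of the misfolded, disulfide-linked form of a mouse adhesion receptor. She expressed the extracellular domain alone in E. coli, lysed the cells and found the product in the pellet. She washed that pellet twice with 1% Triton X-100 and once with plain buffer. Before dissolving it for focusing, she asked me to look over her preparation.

Her preparation is sound. Triton washes are a concern when aggregates are anchored in membranes, because the detergent can enlarge them until focusing buffer no longer dissolves them, probably by exposing transmembrane segments that stick together. Her construct contains only the extracellular domain, so it has no such segment. These are ordinary inclusion bodies, and Triton usefully removes contaminating lipids and membrane proteins. She should keep the washes, dissolve the pellet in urea, thiourea, CHAPS and DTT, clarify the extract and run the gel as planned.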